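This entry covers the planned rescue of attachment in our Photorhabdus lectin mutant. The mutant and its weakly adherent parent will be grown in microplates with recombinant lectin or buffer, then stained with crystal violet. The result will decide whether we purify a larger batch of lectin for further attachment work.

Routine blank subtraction could hide a rescue. With PLL lectins and strain TT01, sterile protein wells outstain treated cultures, making corrected biofilm impossibly negative.

1. Include sterile lectin and sterile buffer wells, and inspect raw readings first, since the mutant may share this problem.
2. If either clearly exceeds its culture, do not subtract it, as it cannot be that culture's background. Report it separately.
3. Then compare unsubtracted cultures, which offers a practical test of changed staining. Purify more lectin if it reproducibly lifts the mutant above its buffer control, toward the parent.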